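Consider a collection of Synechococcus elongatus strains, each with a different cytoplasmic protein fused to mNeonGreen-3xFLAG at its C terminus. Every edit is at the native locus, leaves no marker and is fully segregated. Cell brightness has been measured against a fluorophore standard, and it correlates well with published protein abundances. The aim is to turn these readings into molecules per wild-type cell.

Follow a protein from the original cell to the detector. The wild type holds N copies. Tagging changes this to rN. A fraction m of the fluorophores mature, and each contributes brightness b, so the background-subtracted signal is F = bmrN.

Ordinary calibration computes F/(bm), which equals rN. Stopping there silently sets r to one. With this organism and tag, however, the expected change is downward, by roughly half. The estimate should therefore be

N = F/(bmr) ≈ 2F/(bm).

In other words, double the calibrated count. Symmetric error bars around the uncorrected value would leave the estimate centered too low.

Agreement with published abundances does not establish r, because multiplying every reading by one half leaves a correlation coefficient unchanged. For the same reason, broad rankings need no adjustment.

Evidence for the default is limited, and some proteins may lose nothing. To test it, compare several unrelated fusions with wild type by whole-cell mass spectrometry, and adopt a common factor only if their ratios agree. Withhold the default from fusions that mislocalize or change cell shape.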